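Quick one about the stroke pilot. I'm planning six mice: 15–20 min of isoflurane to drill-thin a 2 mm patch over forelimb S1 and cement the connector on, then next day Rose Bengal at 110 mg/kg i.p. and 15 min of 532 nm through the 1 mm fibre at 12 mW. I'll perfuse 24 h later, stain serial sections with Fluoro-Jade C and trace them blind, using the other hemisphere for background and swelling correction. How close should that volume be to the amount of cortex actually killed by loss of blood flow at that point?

Let's start with what Fluoro-Jade C sees: degenerating neurons, whatever killed them. We therefore need to ask whether the drill or the light could contribute much of the stained volume. Careful thinning leaves the skull intact, and any injury is usually slight and superficial. As a rough comparison, killing a 50 µm layer beneath the entire 2 mm patch would give about 0.16 mm³, whereas a photothrombotic lesion 1.5 to 2 mm wide and 1 mm deep would occupy 2 to 3 mm³. We would need a conspicuous burn, breach or bleed to change the picture.

For the light, 12 mW across a 1 mm fibre gives about 15 mW/mm² before scattering. Blood absorbs green light, but conduction and perfusion carry heat away, so we would expect warming of roughly a degree to a few degrees. Killing cortex in 15 minutes would take sustained temperatures around the mid-forties Celsius, which is unlikely at this power. With Rose Bengal circulating, endothelial damage and thrombosis should dominate.

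Then we check the timing and measurement. Photothrombosis produces a dense, sharply bordered lesion, and by 24 hours its degenerating neurons should stain well. Some border cells may die later, but we are asking about damage at that point. Oedema enlarges the raw outline, and the opposite hemisphere provides a reasonable, though imperfect, correction. We should trace the whole enclosed lesion, including any paler core.

So we should expect the corrected volume to be a good estimate of the cortex killed by vascular occlusion at 24 hours. A rough uncertainty of 10 to 20% is plausible from section spacing, border placement and tissue processing, with drilling and direct light injury contributing little.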